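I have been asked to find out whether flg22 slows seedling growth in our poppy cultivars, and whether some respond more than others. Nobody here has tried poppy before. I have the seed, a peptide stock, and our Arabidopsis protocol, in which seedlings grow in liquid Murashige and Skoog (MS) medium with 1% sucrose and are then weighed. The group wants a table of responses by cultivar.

My first thought is to copy the protocol and include Arabidopsis as a positive control. But what would I conclude if the poppies did nothing? Sucrose at 1% can hide their growth inhibition, while Arabidopsis responds regardless. My control would verify the peptide, and I could still label responsive cultivars insensitive.

So the medium comes first. I will pilot 0% and 1% sucrose, each with mock and flg22, keeping MS strength and medium replacement identical. The evidence for the sugar effect is limited and its mechanism untested, so I want to see it in our material. I expect to use the sucrose-free version, provided it gives healthy controls and reproducible inhibition.

Then I will run the comparison.

1. I will germinate seed for two to five days on solid MS, where 1% sucrose is acceptable.
2. I will move seedlings into 24-well plates with 500 µL per well of liquid MS with vitamins and no sucrose, at pH 5.7, adding 5 µM flg22 or water.
3. I will grow them for five to seven days at 23–25 °C under 16-hour days, without replacing the liquid.
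4. I will weigh at least eight seedlings per treatment and repeat the experiment independently.
5. I will calculate percent inhibition as 100 × (1 − mean treated weight / mean mock weight), separately for each cultivar, medium, and experiment.

I should expect treated poppies to be about a quarter lighter, a smaller effect than I am used to. If a cultivar still shows nothing, I will check its reactive oxygen burst with luminol on leaf discs before writing "insensitive" in the table. Any cultivar difference that vanishes when I remove the sugar will go down as medium-dependent.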